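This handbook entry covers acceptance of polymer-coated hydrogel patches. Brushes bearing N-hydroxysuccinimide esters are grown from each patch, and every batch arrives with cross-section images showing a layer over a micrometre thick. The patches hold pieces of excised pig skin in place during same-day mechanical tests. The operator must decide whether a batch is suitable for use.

1. Confirm the intended use. Thick brushes can roughen implants and worsen fibrosis, which is why antifibrotic coatings are kept near ten repeat units. Excised skin cannot form a capsule, so that limit does not apply.
2. Keep the micrometre layer. It adheres roughly ten times more toughly than a nanometre layer, probably because longer chains dissipate more energy on breaking.
3. Apply patches promptly once wet, because the esters hydrolyse.
4. Peel a sample from spare skin, and accept the batch if its adhesion meets the test's needs.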